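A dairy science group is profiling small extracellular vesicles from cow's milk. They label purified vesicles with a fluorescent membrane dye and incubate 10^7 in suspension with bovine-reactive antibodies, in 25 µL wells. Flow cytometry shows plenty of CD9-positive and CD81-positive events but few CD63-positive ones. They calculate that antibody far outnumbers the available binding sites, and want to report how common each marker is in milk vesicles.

The telling detail is that CD63 alone is low after ten million vesicles were stained in just 25 µL.

**1. Why does that combination matter?**

Under such conditions, CD63 positivity can read roughly four times lower than in 100 µL while the other two markers are unchanged. An excess on paper does not prove complete binding, and twice the antibody concentration may not repair the loss. Glycosylation might restrict access, but the cause is unsettled.

**2. Does this mean the milk result is wrong?**

Not necessarily. The evidence comes from melanoma vesicles and one antibody per marker, so milk needs its own check. For every marker, compare 25 with 100 µL across 2.5–20 µg/mL antibody and inputs from 2.5 × 10^6 to 10^7. Set gates with isotypes at matching concentrations, and compare percentages, since intensity may conceal the change.

**3. Which value should they report?**

They should use the cheapest condition at which enlarging the reaction, adding antibody and lowering input all bring no gain, and state that condition. If CD63 is still climbing at the edge of the tested range, they should report it as a minimum.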